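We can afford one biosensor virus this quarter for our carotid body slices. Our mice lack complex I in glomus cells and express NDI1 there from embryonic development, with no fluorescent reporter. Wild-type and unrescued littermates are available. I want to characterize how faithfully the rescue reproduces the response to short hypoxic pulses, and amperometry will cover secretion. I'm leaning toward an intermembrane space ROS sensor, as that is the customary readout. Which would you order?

Spend the money on the matrix. An intermembrane sensor will show a hypoxic rise in both rescued and wild-type cells, giving you the same reassurance as secretion. Inside the matrix they part ways: ROS decrease in wild type and increase with NDI1, perhaps through a backlog of reduced ubiquinone that makes the enzyme leak electrons to oxygen.

Transduce slices from all three genotypes with matrix-targeted roGFP. Your lack of a GFP reporter suits this probe. Alternate excitation at 400 and 484 nm and plot the 400/484 ratio, which goes up on oxidation, across a baseline, the pulse and reoxygenation. Then apply 0.1 mM hydrogen peroxide to make sure the sensor is working.

Compare directions first. The unrescued knockouts retain the normal decrease, which lets you separate the effect of NDI1 from that of losing complex I. Genotype your wild-type littermates for the transgene, because NDI1 inverts the response even when complex I is intact.

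If secretion returns and the matrix signal rises, write it up as a functional rescue with altered matrix redox signaling. Order the matrix roGFP virus.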